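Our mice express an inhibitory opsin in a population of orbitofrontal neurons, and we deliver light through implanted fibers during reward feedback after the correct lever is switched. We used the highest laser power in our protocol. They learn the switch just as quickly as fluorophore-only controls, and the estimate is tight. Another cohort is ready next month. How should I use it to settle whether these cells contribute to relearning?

Add lower laser powers, with fluorophore-only mice tested at each one. Try 1, 5, 20 and 100 percent of your present power. Optogenetic effects can appear at a weak dose and be lost at a strong one, so an identical repeat could just sharpen a misleading null. The evidence is slim and comes from flies, which makes this a possibility to check in your mice.

Measure output at the fiber tip, estimate irradiance, and keep pulse pattern and feedback timing unchanged. Counterbalance power order if animals are reused.

At every power, estimate the opsin-minus-control difference in trials to criterion, with a confidence interval adjusted for multiple comparisons. Test the group-by-power interaction, accounting for repeated measures, and check movement and response latency. Go lower still if only the weakest power works. Confirm any effect in new mice, preferably with recordings at effective and ineffective powers.

Report the whole series. Call the cells unnecessary only if all effects are negligible and you have shown that firing is suppressed.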